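A ratio tracks its numerator faithfully only while its denominator holds steady. If the denominator also changes, effects can be invented, enlarged or erased.

In mouse ears irradiated with ultraviolet light on one side, melanin in the deeper skin increases on that side and decreases on the other. The decrease is unexplained, but its consequence is clear: using the shaded side as a control overstates the tanning.

In plant shoot tips, hormone signalling is read from the loss of one fluorescent protein relative to a stable companion. The ratio can drop centrally even when neither is tagged for destruction, again for unknown reasons, so signalling is overestimated. Both examples involve an internal standard trusted without an outside check.

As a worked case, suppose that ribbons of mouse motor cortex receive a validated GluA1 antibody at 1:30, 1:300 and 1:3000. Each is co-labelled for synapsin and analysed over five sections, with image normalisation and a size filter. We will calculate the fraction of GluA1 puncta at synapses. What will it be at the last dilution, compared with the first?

The internal standard here, corresponding to the shaded skin or companion protein, is the total punctum count. One might assume that fixed background props it up, making the fraction collapse as real signal fades. In fact it falls roughly in step with the synaptic count. The processing may contribute, though that is untested. Thus the ratio erases an effect, whereas the earlier ratios overstated one.

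Expect about the same fraction at 1:3000, with perhaps a half to an eighth as many detected synapses. These sizes rest on few series, so measure your own against an outside standard, the tissue volume. Apply one cutoff to all three stains and select a dilution that maintains synapse density. Use the fraction chiefly to rank different antibodies against GluA1.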